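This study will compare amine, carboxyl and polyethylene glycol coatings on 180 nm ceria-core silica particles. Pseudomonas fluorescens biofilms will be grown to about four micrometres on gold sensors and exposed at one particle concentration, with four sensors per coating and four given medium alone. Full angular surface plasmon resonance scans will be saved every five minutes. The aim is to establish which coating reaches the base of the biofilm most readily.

The primary outcome will be the change in reflectivity at the plasmon minimum, R, which rises when particles scatter light near the gold. The resonance angle θ will be secondary, because biofilm loosening can lower it for roughly eight hours with or without penetration.

We will obtain both from local fits to unrescaled dips and inject at t₀, once both are stable. We will calculate ΔR = R(t) − R(t₀) and the corresponding Δθ, then subtract the medium-only changes.

Coatings will be ordered by how far and how quickly ΔR rises, counting only sustained increases beyond control and replicate variation. A simultaneous fall in θ will not count against a coating. Recording will continue for 36 hours, with a late angle above baseline treated as supporting evidence.

No outcome will depend on the waveguide feature, which may be weak initially and disappear during exposure.

Because this approach has had little validation, our own time courses will establish the timing. Confocal imaging will check that increased R reflects basal particles and not merely restructuring.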